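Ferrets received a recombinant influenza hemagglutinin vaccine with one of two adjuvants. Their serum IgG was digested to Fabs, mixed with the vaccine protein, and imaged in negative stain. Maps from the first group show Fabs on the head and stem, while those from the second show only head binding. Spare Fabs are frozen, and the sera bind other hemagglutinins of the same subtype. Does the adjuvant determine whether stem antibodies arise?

Let R be the set of sites an animal targets. A site enters the map only if enough intact particles carry its Fab to form a class. The set seen on the vaccine protein, M, is therefore contained in R but can omit minor responses.

A related hemagglutinin retains the conserved stem while losing some head epitopes. It binds a different mixture of Fabs and yields another subset, H. Each subset can contain sites the other lacks, so the best minimum estimate is their union:

Minimum repertoire = M ∪ H.

To obtain it, choose a stable, related trimer that the ferrets never received and that their sera bind. Split every animal's Fabs and complex them separately with each protein, keeping conditions and particle counts comparable. Compare adjuvants on M, H and the union. If the stem difference vanishes, it may reflect detectability alone.

This reasoning rests on limited HIV Env evidence, and the mechanism is untested. Check remaining stem negatives by competition assay, and report them as not detected with these probes.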